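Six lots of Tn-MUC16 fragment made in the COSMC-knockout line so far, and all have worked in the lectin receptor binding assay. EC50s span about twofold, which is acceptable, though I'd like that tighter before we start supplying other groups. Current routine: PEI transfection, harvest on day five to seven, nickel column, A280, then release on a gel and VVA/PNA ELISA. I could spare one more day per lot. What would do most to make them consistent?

I'd fix the harvest day and spend the extra day on size exclusion and intact mass. GalNAc density and aggregation both alter avidity, and VVA ELISA can miss both.

1. Harvest on day five, ideally above 80% viability, with fixed cell density, passage range and DNA:PEI ratio, to steady glycan occupancy.
2. Collect the same main size exclusion peak each time. This also removes imidazole and contaminants that distort A280.
3. Measure the GalNAc distribution by intact mass after PNGase F, or use a digest if it won't resolve. COSMC knockouts retain the synthase gene and may make minor core 1 that PNA misses. This isn't universal, so check for +162 Da forms. If core 1 must be absent, knock out C1GALT1.
4. Report EC50 relative to one aliquoted reference lot on every plate.

First, run all six lots side by side. If the spread collapses, it was mostly assay variation, and the reference lot may be all you need.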